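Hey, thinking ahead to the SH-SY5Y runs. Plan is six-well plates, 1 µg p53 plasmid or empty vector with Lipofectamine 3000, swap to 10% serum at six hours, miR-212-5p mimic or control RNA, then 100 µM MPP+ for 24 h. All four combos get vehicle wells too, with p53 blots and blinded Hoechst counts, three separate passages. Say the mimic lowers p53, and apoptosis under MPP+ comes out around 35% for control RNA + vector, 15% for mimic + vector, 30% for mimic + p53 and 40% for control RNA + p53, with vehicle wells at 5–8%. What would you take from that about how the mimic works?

Let's put the four numbers in a square and take differences. With empty vector, the mimic drops apoptosis from 35% to 15%, so we have 20 points of protection. With p53 plasmid, it drops from 40% to 30%, leaving 10. Putting p53 back removes about half the benefit.

Could extra p53 simply kill cells independently and look like a reversal? For that, we'd need it to add about 15 points without the mimic too. It adds only five, and the vehicle wells stay at 5–8%, so general plasmid toxicity is a poor explanation. At 40%, we're also unlikely to be hitting a ceiling. The larger effect where p53 has been lowered is what we'd expect from restoring something limiting.

What about the protection that remains? We might be tempted to call it a second pathway, but SH-SY5Y cells usually take up small RNA more readily than plasmid. If a sizeable share get the mimic without extra p53, they stay protected even while the bulk blot looks restored. That could plausibly account for the remaining 10 points, so it limits how precisely we can divide up the mechanism without undermining the reversal.

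Provided the blots show p53 coming back and the pattern holds across passages, we'd conclude that miR-212-5p protects against MPP+-induced apoptosis at least partly by lowering p53. We wouldn't claim that exactly half the effect runs through p53, and direct targeting of its transcript would need a wild-type versus seed-site-mutant 3′UTR reporter.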